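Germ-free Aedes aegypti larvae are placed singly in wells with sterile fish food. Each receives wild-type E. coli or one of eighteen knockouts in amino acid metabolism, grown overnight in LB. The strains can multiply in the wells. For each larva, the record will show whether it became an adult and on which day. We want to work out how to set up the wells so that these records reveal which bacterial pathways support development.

Each outcome arises from a larva feeding on its ration and on two pools of bacteria: cells made in LB and cells made in the well. Only the second pool reflects what the mutant can produce on the larval diet.

Let I be the biomass inoculated and G the biomass subsequently grown. The share made in LB is I/(I + G). Suppose, for illustration, that growth adds the equivalent of 10⁸ cells per mL. Starting at 10⁸ CFU/mL makes that share one half, whereas starting at 10³ makes it one in 100,000. Washing does not remove nutrients inside cells. If the imported pool meets the larva's need, a defective mutant looks entirely normal. The design follows from keeping I small.

1. Find the smallest workable I. Test wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL with axenic controls and any known defective mutant. Use 10³ unless reliable development requires more.
2. Wash and serially dilute cultures in sterile water. Since cell number is conserved, added volume equals target density times final volume divided by stock density. For 10 mL at 10³, include 100 µL of a 10⁵ CFU/mL suspension. Verify by plating.
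3. Test all eighteen at that dose on equal rations, because a heavy first pass would discard the masked mutants. Add a 10⁸ arm to look for rescue.
4. Because the larva now depends on bacterial growth, measure it. Count CFU in water over time and in washed larvae through the fourth instar.
5. Record adults, stalled larvae, pupal deaths and timing. Fit adulthood with a binomial mixed model, with random effects for experiment and any shared flask.
6. Complement mutants that impair development at normal counts. Retest those with low counts at intermediate doses.

Feeding by the inoculum is the probable mechanism but remains unproven, and the derivation gives no optimal dose. That is why the pilot is needed.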